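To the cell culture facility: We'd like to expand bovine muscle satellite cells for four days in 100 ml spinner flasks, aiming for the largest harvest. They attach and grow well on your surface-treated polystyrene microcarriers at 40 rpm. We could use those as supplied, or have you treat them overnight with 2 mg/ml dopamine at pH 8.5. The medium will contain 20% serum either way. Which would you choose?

Thanks for the details. Your second option adds stickiness to a support that is already doing its job, while your goal is cell number days later. Attachment pays off mostly once, at seeding, whereas division rate counts in every generation. A surface that helps the first and slightly hinders the second can finish behind.

Since your beads already capture cells well, coating has little to add, and it might cost you part of the harvest. A first-day sample could even point you towards the poorer choice.

On flat, cell-friendly materials, heavy polydopamine coatings can raise viability signal for around 12 hours, then lower it over 24–72 hours. Each cell is about as active as usual, but contact slows proliferation, for reasons still unknown. Published experience is mixed, and stirred beads may behave differently.

We would use the carriers as supplied. To check that choice, run one small flask of each with equal bead area and inoculum, and sample at 6 hours and then daily for CCK-8 and DNA, with cell-free beads as blanks. Calculate doubling time during exponential growth as elapsed time × ln 2 / ln(final count / initial count). Switch only if the coated beads give more cells on day four.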